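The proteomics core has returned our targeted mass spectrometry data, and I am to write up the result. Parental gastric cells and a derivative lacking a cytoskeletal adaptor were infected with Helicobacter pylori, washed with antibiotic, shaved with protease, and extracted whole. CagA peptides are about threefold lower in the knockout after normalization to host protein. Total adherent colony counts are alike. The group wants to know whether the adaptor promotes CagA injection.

The instrument measures peptides precisely, but it cannot tell me where they were before extraction. CagA within an internalized bacterium survives shaving just as injected CagA does. H. pylori stays mostly outside cells, yet losing a cytoskeletal protein could change the minority that enters severalfold without noticeably moving the total colony count.

So I need the two populations counted separately in each genotype. I'll request slides infected exactly as the proteomics samples were, plus an earlier set before cell shape changes. We'll label exposed bacteria red, then fix, permeabilize, and label all bacteria green. Green-only organisms are internal. About 150 cells per condition, across independent infections, should do.

Then I'll put three knockout-to-parent ratios side by side: CagA, internal bacteria per cell, and external bacteria per cell. If internal bacteria also drop about threefold, I'll write that the knockout has less cell-associated CagA together with less internalization. That would be a correlation, leaving an additional injection defect possible. If entry is unchanged or negligible, I can reasonably propose a role in injection.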